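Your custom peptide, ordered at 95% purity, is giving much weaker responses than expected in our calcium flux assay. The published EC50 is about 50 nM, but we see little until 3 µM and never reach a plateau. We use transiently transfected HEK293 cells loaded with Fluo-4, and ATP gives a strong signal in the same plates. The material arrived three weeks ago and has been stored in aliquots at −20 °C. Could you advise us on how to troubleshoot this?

I'd first check receptor expression and coupling. ATP acts on endogenous receptors, so it validates the cells and dye but not your transfection. Run a known agonist alongside our peptide, including mock-transfected wells. If both are weak, check surface expression, assay 24 to 48 hours after transfection and, unless the receptor couples to Gq, co-transfect Gα16 or a suitable chimeric G protein. A response in mock cells at 3 µM points to an off-target effect.

If the reference works, the likeliest problem is peptide lost through poor solubility or adsorption. Dissolve fresh powder at 1 mM, using DMSO if it is hydrophobic, and dilute just before use in low-binding plastic with 0.1% BSA. Test from 0.1 nM to 10 µM against an existing aliquot. Net peptide content is often 60 to 85% of powder weight, which cannot explain a shift this large.

Also compare your order with the published peptide, particularly terminal amidation, disulfides and other modifications, as a mismatch can abolish most activity. Degradation within three weeks is less likely, although methionine or cysteine can oxidise in solution.

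If it remains weak, please send us the lot number, paper, solvent details and curves. We can then review the HPLC and mass data against your order and discuss reanalysis or replacement.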